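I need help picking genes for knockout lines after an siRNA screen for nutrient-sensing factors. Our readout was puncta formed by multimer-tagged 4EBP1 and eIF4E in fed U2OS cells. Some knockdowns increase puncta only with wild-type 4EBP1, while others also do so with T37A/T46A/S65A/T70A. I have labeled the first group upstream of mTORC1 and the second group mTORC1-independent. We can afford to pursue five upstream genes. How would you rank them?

Merge the two groups before ranking anything. With this sensor, loss of mTORC1 activity increases puncta even in the four-site mutant (4A), so knocking down a real upstream activator can score in both lines. Unmapped sites probably keep 4A under regulation, making it unsuitable as either an always-on standard or a test of independence.

I would rebuild the ranking as follows.

1. Obtain a standard that really is uncoupled by changing the rest of 4EBP1's serines and threonines to alanine too. Alanines in place of the RAIP docking motif also give constant puncta, with less evidence behind them. Simply adding S83A is a gamble.
2. Prepare two supporting constructs. Y54A/L59A should stay diffuse because eIF4E binding is disrupted. A variant with the four major sites intact and all other serines and threonines mutated should still respond normally, arguing against clustering caused by the mutations.
3. Run these, wild type and 4A with vehicle and 50 nM Torin1 for roughly 12 hours, settling the exposure on wild type. Findings from other labs are mixed and the mutant evidence covers only one cytosolic design, so this is your check on how much 4A responds.
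4. Use inducible expression and analyze matched fluorescence bins. Record the share of cells above ten puncta, or a cutoff suited to your background, from about 50 cells in each of three replicates. Look for about 70–90% in inhibited wild type, and require the new standard to be equally high with either treatment.
5. Repeat the knockdowns from both groups in wild type and Y54A/L59A. Set aside those that aggregate the nonbinding reporter.
6. Blot the rest for endogenous phospho-S6K and phospho-4EBP1, since a knockdown could alter puncta through phosphatases. If you also try amino acid refeeding, expect most punctate cells to remain so for a few hours, and do not count that against a gene.

Choose the five genes whose knockdown most reproducibly raises wild-type puncta and lowers both phosphoproteins, whichever group they started in.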